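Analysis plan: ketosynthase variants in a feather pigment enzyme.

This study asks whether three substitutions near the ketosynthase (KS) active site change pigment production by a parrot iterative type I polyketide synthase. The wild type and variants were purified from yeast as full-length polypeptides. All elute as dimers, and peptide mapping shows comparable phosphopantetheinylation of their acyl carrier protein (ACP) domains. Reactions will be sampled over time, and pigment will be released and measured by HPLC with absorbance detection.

Variants will be compared directly with the wild type, using each protein's own carrier domain. Carrier-related false negatives are a concern when an ACP has been excised and must find its KS as a separate molecule, and such assays merit a parallel reaction with *E. coli* ACP. These proteins are full length, so every ACP retains its natural attachment and no substitute carrier is needed.

Each reaction will contain the same concentration of holo enzyme, starter acyl-CoA, malonyl-CoA and NADPH. Three independent preparations of each protein will be assayed, with wild type in every batch. Enzyme-free and cerulenin-treated reactions will define the background.

Pigment peak areas will be corrected with an internal standard and fitted against time over the linear interval. Relative activity will be the variant slope divided by the wild-type slope, reported with a confidence interval across preparations. Changes in the distribution of pigment peaks will be reported separately. A variant with no signal beside an active wild type will be classed as impaired, with the detection limit stated.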